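The glow of tagged cargo fades from a cell's Golgi at nearly its usual rate after the sorting factor AP-1 is deleted. Tubules drawn along microtubules carry the cargo off regardless, and the factor's contribution emerges when a drug dismantles those tracks.

In the plant Arabidopsis, a mobile RNA bleaches the tissue around leaf veins, even in mutants whose channels between cells are defective. It probably gets there through sap and a less affected class of channel. Both readouts record that something happened, and conceal which of two means achieved it.

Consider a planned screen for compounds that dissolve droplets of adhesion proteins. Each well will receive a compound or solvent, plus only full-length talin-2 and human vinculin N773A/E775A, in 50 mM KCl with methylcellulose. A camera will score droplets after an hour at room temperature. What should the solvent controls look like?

Once again, one mechanism has been disabled while another can deliver the same result. That result is a closed vinculin molecule, fastened head to tail at two places. The mutated contact matches the missing sorter or faulty channels, and the intact contact matches the detours. The controls will have essentially no droplets, leaving nothing to dissolve and suggesting, falsely, that opening vinculin cannot drive assembly.

Both fastenings must be released if nothing else activates talin-2. Use full-length vinculin that combines N773A/E775A with three changes in its tail, K944Q, R945Q and K1061Q. The smaller talin-binding domain may tempt anyone purifying protein for many plates, but it produces no droplets. Before dispensing compounds, titrate the fivefold mutant and talin-2 from 1 to 6 µM in 0.25% methylcellulose, and choose a concentration by total droplet volume.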